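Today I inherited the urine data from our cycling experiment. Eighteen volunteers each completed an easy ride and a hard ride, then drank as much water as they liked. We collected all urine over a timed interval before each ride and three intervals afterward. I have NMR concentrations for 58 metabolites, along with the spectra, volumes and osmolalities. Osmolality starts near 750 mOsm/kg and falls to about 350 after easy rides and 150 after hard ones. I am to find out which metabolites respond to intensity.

Most people would divide everything by osmolality and start modeling. But that assumes each metabolite dilutes with the urine. A background signal, a filled-in constant or perhaps a volatile compound could stay flat. Division would make it rise fivefold after hard rides (750/150) and about twofold after easy ones, handing me an intensity effect made entirely by drinking. Creatinine or probabilistic quotient normalization would repeat the error, so I need to screen the raw concentrations first.

1. I will inspect assignments and fits in the most dilute spectra, since software can fit noise, and count values below the quantification limit for every ride and interval. Good baseline detection is not enough. Broadly unreliable metabolites get excluded or restricted to comparisons where they are measurable.

2. Where only a few values are below the limit, I will keep and flag them. True nondetects will be censored, with no constant substituted.

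3. I will plot log concentration against log osmolality for each metabolite. A slope near one supports division, while a narrow, flat band does not. I will also look within each ride and interval, because a real increase during dilution can flatten the pooled slope. No cutoff is validated, so I must weigh slope uncertainty and assay precision.

4. Anything independent of dilution leaves the normalized table, with my reason recorded. If it matters, I will examine it undivided.

5. For the rest, I will divide µmol/L by mOsm/kg to get approximately µmol/mOsm, then model the logarithms.

Afterward, I will revisit any time course shaped like 1/osmolality. Our collections are complete, so I can also multiply concentration by volume and compare excretion over matching intervals between rides. Some normalized differences may not hold up as amounts. I should warn the team that the final panel could be considerably shorter.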